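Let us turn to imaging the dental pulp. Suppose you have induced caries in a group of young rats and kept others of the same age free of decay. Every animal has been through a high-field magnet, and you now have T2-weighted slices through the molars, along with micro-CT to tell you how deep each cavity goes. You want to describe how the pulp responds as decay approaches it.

Begin by mapping the signal in your healthy teeth. You will find bright horns almost everywhere, with no inflammation behind them. Moderate caries looks similar, which is why a glowing horn cannot establish early pulpitis, or exclude it. Ask instead how far the brightness extends beyond your healthy map, slice by slice. As inflammation advances, that territory grows, although the peak gets no measurably higher. At an exposure, expect the worst inflammation to appear locally dark. These patterns rest on few animals, so verify them under the microscope.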